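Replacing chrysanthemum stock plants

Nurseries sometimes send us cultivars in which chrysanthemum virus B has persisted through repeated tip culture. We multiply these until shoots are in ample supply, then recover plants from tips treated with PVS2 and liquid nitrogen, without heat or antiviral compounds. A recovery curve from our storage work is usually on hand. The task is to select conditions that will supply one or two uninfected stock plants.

Use a PVS2 exposure so long that roughly 3–5% of tips regrow after freezing.

1. Locate that time by extending the recovery curve, counting only organized shoots. Gentler overexposure probably leaves infected cells alive.
2. Disregard equally poor recovery at brief exposures, as those shoots are likely to stay infected.
3. Put hundreds of tips through both the soak and liquid nitrogen, because clearance appears to need both and yields are tiny.
4. Confirm by RT-qPCR before and after greenhouse growth, since this approach is borrowed from potato and only weakly supported even there.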